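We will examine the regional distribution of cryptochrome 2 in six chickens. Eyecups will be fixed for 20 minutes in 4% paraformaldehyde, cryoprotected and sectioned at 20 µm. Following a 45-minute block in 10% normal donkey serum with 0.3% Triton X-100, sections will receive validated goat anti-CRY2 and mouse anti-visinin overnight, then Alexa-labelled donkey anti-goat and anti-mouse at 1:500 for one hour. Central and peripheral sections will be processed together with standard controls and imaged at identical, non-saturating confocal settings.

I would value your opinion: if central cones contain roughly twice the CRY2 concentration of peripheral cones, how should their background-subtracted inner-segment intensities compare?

Let's follow a CRY2 molecule in a cone inner segment. During dissection its cell is still alive, but a few minutes is short compared with the hours over which clock protein levels usually change. Fixative then reaches the thin retina within minutes and crosslinks our molecule to its neighbours. Twenty minutes is a light fixation, but central and peripheral cones share the same eyecup and treatment. Through cryoprotection, sectioning and Triton, any loss should remove a similar fraction from each. Overnight, the primary has ample time to enter the permeabilised section and find it.

Next the secondaries arrive. Could they stick to the tissue itself and pass for CRY2? If that added a signal equal to the true peripheral signal in both regions, and we failed to subtract it, our 2:1 would become 3:2. But we have blocked with serum from the secondaries' own host, and chicken IgY is only distantly related to goat and mouse IgG. Binding on that scale is unlikely, and the standard no-primary control would reveal it and let us subtract it.

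Finally, our molecule sits under the objective. Central cones are slimmer, so could their signal be diluted by unlabelled surroundings? Inner segments are a few micrometres across, against an optical section of roughly one micrometre with a high-aperture objective. If we use visinin to outline them and measure their interiors at matched depths, avoiding the oil droplet position, that effect should be small. Each voxel then holds fluorophore roughly in proportion to the local CRY2 concentration.

So we expect central inner segments to show about twice the background-subtracted mean intensity of peripheral ones. We should compare mean intensity within each bird, since summed intensity also reflects cell size, and treat the ratio as approximate.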